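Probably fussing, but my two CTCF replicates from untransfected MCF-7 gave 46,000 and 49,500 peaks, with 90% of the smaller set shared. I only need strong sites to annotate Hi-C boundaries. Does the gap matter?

No, the gap doesn't matter. A difference of about 8% with 90% overlap is good agreement, and both counts are normal for CTCF. Small differences in depth or enrichment easily move a few thousand weak peaks across the threshold.

For annotating boundaries, I'd do the following:

- Take the roughly 41,000 shared peaks and remove any in the ENCODE blacklist.

- Rank them by enrichment over input, which helps allow for MCF-7's amplified regions. The top half is a reasonable starting point for strong sites.

- Scan about 50 bp either side of each summit with FIMO and the JASPAR CTCF motif, recording the strand of the best match, since loop anchors usually carry convergent motifs.

- Allow about one Hi-C bin either side of each boundary when intersecting, because boundaries are located much less precisely than peaks.

If several sites fall at one boundary, overlap with public MCF-7 RAD21 peaks will help you pick the likely anchor.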